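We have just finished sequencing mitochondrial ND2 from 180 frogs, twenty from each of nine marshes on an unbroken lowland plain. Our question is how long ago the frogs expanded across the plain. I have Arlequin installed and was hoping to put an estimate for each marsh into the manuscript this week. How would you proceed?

Fit the spatial expansion model, but examine each marsh's observed and expected mismatch curves before quoting τ. When two nonzero peaks exist, τ usually tracks the stronger, even with an acceptable fit test. Marshes with identical histories can therefore appear severalfold different in age.

Plot all nine together too, checking that the combined peaks recur within marshes. One consistent, fitted peak lets you report τ and its bootstrap interval. Two call for spatial simulations of single and successive expansions. Date supported peaks separately and tentatively, using nuclear loci to check for secondary contact.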